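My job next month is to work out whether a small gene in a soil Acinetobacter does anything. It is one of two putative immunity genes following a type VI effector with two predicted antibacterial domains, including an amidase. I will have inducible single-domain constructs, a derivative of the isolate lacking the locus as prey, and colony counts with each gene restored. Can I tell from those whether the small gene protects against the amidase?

I can if the amidase kills these prey and only that gene rescues them. But if the prey survive anyway, there is no protection to measure. An Aeromonas wall-targeting domain behaves that way despite being secreted and active, and nobody knows why. I will have to check whether mine is similar.

I would first confirm secretion, then express the amidase in the E. coli periplasm, with the secretion domain alone as my control. No toxicity would mean checking expression and leaving the question open. Toxicity would show activity, though not that delivery supplies enough to kill.

For delivery, I need an attacker whose other antibacterial effectors won't drown out the signal. I would find them by comparing wild-type and secretion-deficient secretomes, then delete them while keeping immunity and structural genes. That strain should kill E. coli only when given the full effector. Then I would retest both immunity genes in E. coli, using that attacker and stronger induction together.

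I won't write off the small gene on kin counts alone.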